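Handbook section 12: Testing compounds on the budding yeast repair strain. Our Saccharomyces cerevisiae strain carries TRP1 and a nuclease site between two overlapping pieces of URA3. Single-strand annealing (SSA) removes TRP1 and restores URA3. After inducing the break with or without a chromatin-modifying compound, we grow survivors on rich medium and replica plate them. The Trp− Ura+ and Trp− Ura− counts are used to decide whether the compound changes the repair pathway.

Trp− Ura− colonies arise either when URA3 was never rebuilt or when correctly annealed clones fail to grow, possibly through delay or silencing.

1. Leave them unassigned, because replicas cannot separate these origins.
2. Sequence junctions from 10–20 per condition, picked from rich medium, because misscoring is sparsely documented and may vary. Only an end-joining junction establishes end joining.
3. Multiply their count by the fraction carrying intact URA3 and add this to the SSA tally, since the whole class could belong there.
4. Follow cutting and product formation by qPCR, because colonies cannot reveal repair timing.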